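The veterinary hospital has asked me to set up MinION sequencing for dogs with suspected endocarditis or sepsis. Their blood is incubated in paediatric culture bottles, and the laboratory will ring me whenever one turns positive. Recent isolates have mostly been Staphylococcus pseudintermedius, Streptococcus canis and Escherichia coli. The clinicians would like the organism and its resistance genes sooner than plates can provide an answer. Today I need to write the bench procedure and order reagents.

My first thought was to order something to strip out dog DNA. But what could that buy? By the time the laboratory rings, incubation will have done the enriching. If a fraction h of bases is canine, removing all of it improves bacterial yield by 1/(1−h). Positive bottles from people run at roughly 30–40% host, which makes the ceiling about 1.6-fold. Meanwhile, depleted extracts can be dilute and impure enough to destroy pores, and beads may not rescue them. Carryover is the suspected reason, though that is unproven. I will leave depletion out.

1. I will withdraw 1–1.5 mL of broth within about a day of the positive signal.
2. It will go untreated into the QIAamp BiOstic Bacteremia kit. I will keep the kit's own pelleting, bead beating and inhibitor removal, and add no differential spin, selective lysis or washing ahead of them.
3. I will quantify by fluorometry and require an A260/230 of at least 2.2 and an A260/280 of at least 1.8. The latter alone can look fine in unusable DNA.
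4. Extracts missing either mark will be cleaned with 1.8× AMPure XP beads and read again. Repeat failures stay out, since one dog's sample could spoil the pores for all.
5. I will use 200 ng per rapid barcode, with about 12 samples on a flow cell and adaptive sampling off.
6. I will drop reads that map to the dog genome and classify the rest.
7. For resistance genes, I will wait until the organism's bases divided by its genome size reach 25. I should allow about 7–8 hours for staphylococci and 15–20 for E. coli. Susceptibility plates will continue.

These expectations and empirical cutoffs come from human cultures, so I will first try a few canine bottles with negative controls, tracking pore survival, h and agreement with culture. Only if dog DNA limits coverage will I test depletion, on split samples and separate flow cells, judged by microbial bases per hour.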